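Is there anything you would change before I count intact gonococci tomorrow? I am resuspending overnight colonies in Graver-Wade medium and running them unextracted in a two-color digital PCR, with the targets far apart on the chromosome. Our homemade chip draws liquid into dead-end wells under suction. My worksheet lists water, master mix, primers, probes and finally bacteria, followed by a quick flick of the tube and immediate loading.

Yes, keep the bacteria out of that tube. Master mix can lyse gonococci, turning would-be double positives into scattered singles, and speed merely reduces the contact time. Load the suspension alone, at about 0.1 cells per well, filling roughly a fifth of the well volume. Next draw in cell-free mix, made up to reach 1x in the wells, and seal at once with oil. Each cell is then enclosed before reagents can break it. Check beforehand that the second addition causes no washout. Run your worksheet version alongside, since the size of its bias is unknown.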